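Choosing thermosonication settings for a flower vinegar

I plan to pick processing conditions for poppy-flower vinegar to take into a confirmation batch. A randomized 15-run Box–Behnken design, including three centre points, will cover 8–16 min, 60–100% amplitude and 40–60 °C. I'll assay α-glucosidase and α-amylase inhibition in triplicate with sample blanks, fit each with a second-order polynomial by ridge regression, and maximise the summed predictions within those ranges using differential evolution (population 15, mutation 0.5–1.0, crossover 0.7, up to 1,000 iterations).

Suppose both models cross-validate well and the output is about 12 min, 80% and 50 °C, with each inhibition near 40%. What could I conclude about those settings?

A Box–Behnken design estimates curvature across the chosen ranges, and differential evolution should readily find the maximum of two summed quadratics in three variables. Your maximum lies essentially at the design centre, which you will have processed three times, so the predictions can be compared directly with measurements.

Given good cross-validation, you can conclude that about 12 min, 80% amplitude and 50 °C is a sound estimate of the best equally weighted compromise within those ranges, giving roughly 40% inhibition of each enzyme under your assay conditions. Nearby settings may perform almost as well, and each enzyme's own optimum may differ. Take these settings into your confirmation batch.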